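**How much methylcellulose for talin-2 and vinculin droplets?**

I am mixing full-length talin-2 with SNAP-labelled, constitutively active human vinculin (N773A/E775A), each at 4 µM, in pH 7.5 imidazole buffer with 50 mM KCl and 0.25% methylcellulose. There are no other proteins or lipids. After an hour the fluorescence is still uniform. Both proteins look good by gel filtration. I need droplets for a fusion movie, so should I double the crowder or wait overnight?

Both of your mutations are in vinculin's head, and they weaken only one of its two contacts with the tail. The other still holds the protein too closed to condense autoinhibited talin-2, whatever the mutant does in binding assays. Uniform fluorescence is what I would expect.

Leave the crowder alone and introduce **K944Q, R945Q and K1061Q on top of N773A/E775A**, keeping the protein full length. This disrupts the second contact as well. Cutting down to the D1 domain will not rescue things, probably because grabbing talin is not enough to crosslink its dimers.

Premix the new protein with talin-2 before dilution, and make sure the storage buffers are not pushing up your final salt. Your 4 µM is a sensible first try, but scan roughly 1 to 6 µM of each and compare total droplet volume at one hour at room temperature. You want spheres that merge and recover from bleaching. Overnight ageing would slow that recovery. For a negative control, put A50I into the five-mutation construct, which should eliminate droplets by preventing talin binding.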